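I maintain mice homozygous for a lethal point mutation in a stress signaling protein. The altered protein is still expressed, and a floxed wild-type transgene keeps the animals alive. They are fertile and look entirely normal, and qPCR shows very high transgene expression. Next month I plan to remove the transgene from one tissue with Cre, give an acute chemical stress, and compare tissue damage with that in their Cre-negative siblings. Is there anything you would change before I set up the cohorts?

Use Cre-negative heterozygous littermates carrying the transgene as your controls, and analyze the rescued homozygotes separately as possible partial loss-of-function mutants. Abundant mRNA may yield little wild-type protein, which must also compete with the mutant form. That can support normal life yet fail lethally under stress, so your planned comparison could understate the pathway's importance. Evidence for this is limited, and some transgenes may rescue fully. Pilot both genotypes, with and without Cre, for the full duration with humane endpoints. Accept rescued homozygotes as controls only if their signaling, injury and survival match those of heterozygotes.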